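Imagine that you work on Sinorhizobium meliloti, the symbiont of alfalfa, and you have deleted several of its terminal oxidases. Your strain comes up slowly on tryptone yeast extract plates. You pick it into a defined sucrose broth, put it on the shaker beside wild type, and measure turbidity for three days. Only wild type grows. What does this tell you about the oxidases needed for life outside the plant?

So far, it tells you less than you might think. You asked those cells to give up rich food and leave a surface on the same afternoon. Your flask may be reporting where they came from.

Separate the two demands. Take your sucrose broth, vitamins and all, and make plates with about 1.5% agar. Restreak both strains once and wait for colonies. Now start flasks at the same density from the rich plates and the sucrose plates, and track live counts along with turbidity.

Suppose the mutant grows only when it comes from sucrose agar. That points to its history, and its remaining oxidases may be perfectly sufficient. Sequence it beside its parent to check that you have not picked a suppressor. Suppose it fails from both. Now you have grounds to propose a defect in that broth.

Will the extra plate help a rhizobium? You have to try it. The idea rests on the behavior of one Bordetella oxidase mutant, and the cause is unknown. But a few days of waiting could spare you a wrong conclusion.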